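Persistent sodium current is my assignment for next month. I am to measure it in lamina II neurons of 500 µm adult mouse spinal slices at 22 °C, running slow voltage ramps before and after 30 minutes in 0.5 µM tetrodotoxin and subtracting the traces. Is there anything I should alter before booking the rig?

Subtraction only captures the whole current if the drug has finished acting. That would worry me with 10 µM riluzole, which leaves about a fifth of this current after an hour in these slices, or if I were studying Ih with ZD7288, which can take well over an hour. But my blocker is tetrodotoxin, and at 0.5 µM half an hour is sufficient here.

I'll collect control ramps, repeat them after 30 minutes in the drug, and subtract the second average from the first. The protocol stays as written.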